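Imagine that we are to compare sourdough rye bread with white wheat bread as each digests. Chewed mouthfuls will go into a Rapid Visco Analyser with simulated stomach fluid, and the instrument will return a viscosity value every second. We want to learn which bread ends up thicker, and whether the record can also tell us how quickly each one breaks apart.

Begin with where the number comes from. The instrument senses resistance to its paddle and converts that torque to viscosity. The result describes the whole digest only if the contents are mixed. Yet in the smooth cup, chewed bread is towed around by the paddle and mixes poorly. Only passing reports describe this, and neither its cause nor its effect on the number is established.

With no known correction, it follows that we must inspect the mixing itself. Stop a pilot of each bread early and look for a lump carried on the paddle. If either shows one, fix three plastic strips of 1 × 1 × 50 mm vertically to the wall, 120 degrees apart. The standard paddle's minimum clearance shrinks from 1.9 mm to about 1 mm. Such baffles get breads mixing, which a second pilot should confirm.

Next, converting torque to viscosity depends on geometry. Having altered that, we obtain comparative values, so both breads need the same cup and settings.

Resistance also depends on solids content, and chewing adds saliva. Hence, after rejecting the chewer's first three boluses, we measure bolus dry matter for each bread and add water to about 25% solids. Adding gastric fluid with pepsin and adjusting to pH 3, for an overall 1:1 dilution, gives about 12.5% in 25 ml. We record each second for 120 minutes at 120 rpm and 37 °C.

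The baffled record has two components. Its baseline falls within five minutes, then stays level or rises and flattens. Its spikes cease after about 20 to 90 minutes. These could be fragments caught between paddle and baffle, but that is unproven, so their end only suggests disintegration speed. A food that spikes longer can even finish finer.

We therefore compare thickness by final viscosity, and measure final breakdown by neutralising with bicarbonate and wet-sieving that day on meshes from 3150 to 250 µm.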